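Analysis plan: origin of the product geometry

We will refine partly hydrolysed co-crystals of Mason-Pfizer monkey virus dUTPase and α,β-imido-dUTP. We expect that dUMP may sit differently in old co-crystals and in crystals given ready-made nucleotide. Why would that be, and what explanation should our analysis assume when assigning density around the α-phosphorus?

The poses do differ: fully aged co-crystals place an oxygen in the extra peak seen midway through reaction, whereas soaked dUMP leaves it vacant. The cause remains unresolved. Product might retain its geometry from inversion, or the aged drop might impose the pose wherever the product formed. Our analysis requires neither explanation and will not call the pose an intermediate. We will age matching co-crystals beyond 4 days, verify loss of the leaving group in omit maps, and fit their dUMP alongside substrate before considering pentacovalent phosphorus.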